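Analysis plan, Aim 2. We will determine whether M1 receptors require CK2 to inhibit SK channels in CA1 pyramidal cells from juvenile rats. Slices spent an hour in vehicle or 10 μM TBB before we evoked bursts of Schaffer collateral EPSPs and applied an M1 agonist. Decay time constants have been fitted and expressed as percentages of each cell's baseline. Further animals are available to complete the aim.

The primary outcome will be SK current. TBB itself can prolong EPSPs, even with SK blocked, leaving the agonist little room to act, and percentages of baseline conceal this false block.

In each group, we will voltage-clamp new cells and measure tail currents at baseline, in agonist, then in 100 nM apamin. We will compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) between groups, with confidence intervals. CK2 dependence predicts that TBB moves F toward 1. Because laboratories disagree, we will also check whether TBB slows decay in our own apamin-treated slices.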